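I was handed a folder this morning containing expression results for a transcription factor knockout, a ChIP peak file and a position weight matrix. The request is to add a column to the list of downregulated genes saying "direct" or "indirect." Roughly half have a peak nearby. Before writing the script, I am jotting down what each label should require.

I can defend "likely direct" wherever a promoter peak covers a motif, leaving aside smears over gene bodies. But what does an empty track tell me? Only that nothing was crosslinked and pulled down efficiently. A protein could still be there. For one yeast factor, ChIP overlooks roughly a third of sites, often around the transcription start. I cannot assume that rate here, so I will count how many independently known targets this file recovers.

That means my column needs a third value. I will run the matrix over every promoter and a little way into the transcript. A motif without a peak gets "candidate direct, binding unconfirmed," with proximal matches in the factor's pathway at the top, since chance matches are common. Only genes with neither get "likely indirect."

Next I will look for someone else's good ChIP data, which could promote many candidates. Those that come up blank twice keep their status. For them I will propose motif mutation or, if the motif has neighboring pyrimidines, UV damage footprinting, which reads occupancy without crosslinks or antibodies.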